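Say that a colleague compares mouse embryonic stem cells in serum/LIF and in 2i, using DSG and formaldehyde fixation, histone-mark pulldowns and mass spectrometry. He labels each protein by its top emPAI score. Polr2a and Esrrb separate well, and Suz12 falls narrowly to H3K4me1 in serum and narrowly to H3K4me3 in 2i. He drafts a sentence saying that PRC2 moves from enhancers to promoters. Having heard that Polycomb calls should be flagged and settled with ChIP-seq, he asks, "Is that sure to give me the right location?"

For serum, yes. A slim H3K4me1 lead is known to mislabel PRC2 there, and ChIP-seq correctly returns it to promoters. Whether the same error arises in 2i is unknown, but his near tie there cannot establish a location either, so the draft's claim is unsupported.

He should flag the Polycomb subunits, inspect each replicate's H3K4me3/H3K4me1 ratio, and assign PRC2 using ChIP-seq from the matching medium. For now, he should delete the sentence about movement and list the 2i location as ambiguous.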